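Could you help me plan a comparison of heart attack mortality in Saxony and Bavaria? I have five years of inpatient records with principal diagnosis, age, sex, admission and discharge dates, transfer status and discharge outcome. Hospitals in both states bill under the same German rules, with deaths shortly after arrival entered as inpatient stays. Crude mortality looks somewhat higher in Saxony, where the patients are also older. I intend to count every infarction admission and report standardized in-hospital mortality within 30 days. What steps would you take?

Your approach is suitable. Comparisons of inpatient mortality become distorted when one system admits patients who die on arrival day while another bills them as outpatients, because the more complete recorder then looks worse. Your two states both enter these deaths as inpatient stays. You therefore have no emergency deaths to restore, and removing same-day stays would only discard outcomes that may reflect early care.

1. Select stays with a principal diagnosis of acute myocardial infarction, using the same codes, years and age limits for each state.

2. Apply one transfer rule throughout. Retain transferred cases in the main analysis, and state that you are counting stays, since one person may contribute several.

3. Tabulate deaths by days since admission as a routine description of the data, and check for missing outcomes and impossible dates.

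4. For each state, count all eligible stays, N, and those ending in death in hospital within 30 days, D. Crude mortality is D/N, with same-day stays included.

5. Calculate that rate within each age and sex group. Multiply each rate by the group's share of the pooled cases from both states, and add the products. This step matters most here, because Saxony's older patients could explain some or all of the crude difference.

6. Divide Saxony's standardized rate by Bavaria's, and report both rates and their ratio with 95% confidence intervals.

7. Repeat the calculation within ST-elevation infarction, since the mix of infarction types may differ. Separately, examine whether excluding transfers changes the answer, and whether the ratio is stable across years.

Describe whatever gap remains as a difference in hospital mortality. Attributing it to treatment would require more information about severity, coding, length of stay and deaths before reaching hospital.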